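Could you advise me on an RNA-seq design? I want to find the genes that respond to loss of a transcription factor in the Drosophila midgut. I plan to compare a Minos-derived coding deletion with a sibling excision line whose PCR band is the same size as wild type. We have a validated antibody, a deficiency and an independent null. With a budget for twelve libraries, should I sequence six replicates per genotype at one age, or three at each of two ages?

Excision lines come from repair of broken DNA, and your band describes only the amplified stretch. Minos lines can lack detectable protein despite complete excision and no coding change, so either design might compare two mutants and miss real targets. First stain homozygous guts from your sibling line beside wild type and the null. If signal is reproducibly low, test complementation against the deficiency and null, and choose another control that stains normally. Once your control passes, use six replicates at one age, unless age is itself your question.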